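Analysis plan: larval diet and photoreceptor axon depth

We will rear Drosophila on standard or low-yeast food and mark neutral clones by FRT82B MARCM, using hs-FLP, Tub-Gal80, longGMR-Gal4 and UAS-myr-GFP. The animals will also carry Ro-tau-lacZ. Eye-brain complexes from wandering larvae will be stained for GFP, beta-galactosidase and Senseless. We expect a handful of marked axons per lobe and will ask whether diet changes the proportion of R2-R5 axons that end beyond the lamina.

An axon will enter the analysis on the basis of its origin, since GFP alone may not identify a clone. In some larval MARCM stocks, Bolwig's nerve is GFP-positive even with Tub-Gal80 present. This larval optic nerve normally continues past the lamina and is also labeled by Ro-tau-lacZ, so it could pass for one misplaced R2-R5 projection in every lobe.

1. Because labeling of the nerve has not been established for our driver and reporter, we will first stain several unshocked larvae of the full genotype with anti-GFP alone. Signal confined to the nerve will be acceptable. If there is no signal, we will proceed after confirming that the nerve is intact and that shocked siblings have labeled clones. Scattered positive disc cells will prompt us to investigate leaky FLP. If all photoreceptors are positive, we will verify that Gal80 is present.

2. Every experimental stack will cover the eye disc, optic stalk and brain lobe in continuity.

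3. The scorer will locate the nerve before marking any axons. It runs from the mouth hook region across the eye-antennal disc and down the stalk, and has no cell bodies in the disc. It will be omitted from all counts, and specimens in which it is labeled will be retained.

4. Each remaining axon will qualify only if it can be followed to a GFP-positive cell body in the disc.

5. Qualifying cells will be classified as R8 by nuclear Senseless or as R2-R5 by Ro-tau-lacZ.

6. For each larva, we will divide the number of qualifying R2-R5 axons ending beyond the lamina by the total number of qualifying R2-R5 axons.

A few R2-R5 axons near the nerve enter the medulla in normal animals. We will therefore score both diets by identical rules and report the effect of low yeast as the difference from the standard-food baseline.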